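A hasty reader of Arabidopsis chromosome spreads sees whole chromosomes in the first meiotic division and declares their DNA breaks repaired. They may still fall apart in the second division. Broken pieces are probably held against their sister chromatids until the sisters separate.

A similar error awaits in neurons. An optical signal showing that two vesicle-fusion proteins are associated persists at synapses after a necessary third protein is cut, probably because the two still pair. Transmitter release has nevertheless stopped. In each case, an encouraging sign survives the failure of something more demanding.

**Worked case**

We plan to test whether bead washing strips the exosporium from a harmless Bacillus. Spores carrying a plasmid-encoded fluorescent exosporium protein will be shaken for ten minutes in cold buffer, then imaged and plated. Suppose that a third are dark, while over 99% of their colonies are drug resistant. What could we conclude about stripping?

Inferring that a third were stripped treats resistance as proof that all began labeled. Resistance corresponds to the intact-looking chromosome or the paired proteins, since it holds whether or not the fusion was ever made and assembled. Starting fluorescence would be overestimated, and the beads blamed for spores that were always dark.

No stripping rate follows from this result. Plasmid fusions can leave a substantial dark fraction despite near-complete retention, and its cause is unestablished. Rebuild the strain with one chromosomal copy at a neutral locus, which should give weaker fluorescence in over 90% of spores. Score a few hundred brightfield-selected spores against an untagged control, both before and after washing, and attribute only the drop to the treatment.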